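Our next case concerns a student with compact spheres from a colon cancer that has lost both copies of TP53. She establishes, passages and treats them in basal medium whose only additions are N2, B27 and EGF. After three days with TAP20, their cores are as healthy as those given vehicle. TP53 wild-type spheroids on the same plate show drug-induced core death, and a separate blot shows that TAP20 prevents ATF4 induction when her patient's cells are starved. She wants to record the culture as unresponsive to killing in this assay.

Can she? Ask what would make such a negative misleading. Many tumoroid recipes include the ROCK inhibitor Y-27632 to keep cells alive, and it can also prevent the core death that follows GCN2 inhibition. When it is in the dosing medium, you repeat drug and vehicle with and without it before concluding anything.

Now read her recipe. It contains no ROCK inhibitor, so she has nothing to wash out, and the ordinary reading is right.

She takes the integrated density of the dead-cell stain, subtracts object area times mean background, and compares treated cores with vehicle cores. She then reports no killing at this dose over 72 hours. That fits the genotype, since this death appears to depend on working p53, although her experiment does not prove the reason.

Must she remove glutamine to be sure? No. A compact sphere deprives its own centre, and labs disagree over whether blocking GCN2 harms or helps glutamine-starved cells. Her ATF4 blot is the appropriate activity check.

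Experience with sphere killing is also limited and mixed, so confirm that it works in your hands with a responsive control, as she did.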